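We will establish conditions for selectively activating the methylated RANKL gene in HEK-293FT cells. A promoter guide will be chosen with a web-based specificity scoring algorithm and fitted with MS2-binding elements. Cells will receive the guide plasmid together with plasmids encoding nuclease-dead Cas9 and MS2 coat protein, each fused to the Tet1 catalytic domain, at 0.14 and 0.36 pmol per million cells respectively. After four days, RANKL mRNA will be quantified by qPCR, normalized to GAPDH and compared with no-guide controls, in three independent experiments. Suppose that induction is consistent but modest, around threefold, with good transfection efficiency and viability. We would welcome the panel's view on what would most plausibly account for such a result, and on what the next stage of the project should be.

Let's count molecules first. Our doses supply roughly 80,000 and 220,000 plasmids per cell. Even if only 1% reach the nucleus, hundreds of templates serve a few RANKL alleles, so editor supply is unlikely to be limiting. Four days allows roughly three or four divisions, enough for appreciable, though probably incomplete, demethylation.

Could the guide act through partly matching sites elsewhere? Nuclease-dead Cas9 may visit hundreds or thousands of these, and specificity scoring does not exclude that. However, most binding is brief and away from regulatory elements. To explain our result, it would have to substantially alter a RANKL regulator, or lower the very abundant GAPDH transcript by two thirds. Both are much less likely than action at the perfectly matched promoter. Untargeted Tet1 activity is already represented in the no-guide controls.

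Could threefold be noise near the detection limit? It is about 1.6 cycles, against typical scatter of roughly 0.3 to 0.5 when the baseline is quantifiable. Consistency across three experiments argues for a real increase, though from very little RNA.

The likeliest explanation is therefore genuine on-target activation, limited by partial demethylation and by these cells lacking strong RANKL-driving signals. Removing methylation permits transcription without forcing it. Next, we should measure promoter methylation by bisulfite sequencing, include catalytically inactive Tet1 and a non-targeting guide, and reproduce the induction with an independent promoter guide. If methylation remains high, we optimize guide positions and combinations. If it is largely gone, we add a transcriptional activator, then check RANKL protein.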